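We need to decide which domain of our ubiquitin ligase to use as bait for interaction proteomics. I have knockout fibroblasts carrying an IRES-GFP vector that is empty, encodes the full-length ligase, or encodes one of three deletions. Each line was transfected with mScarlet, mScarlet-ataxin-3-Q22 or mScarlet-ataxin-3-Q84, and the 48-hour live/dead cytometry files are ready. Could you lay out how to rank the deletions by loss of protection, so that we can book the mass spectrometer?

Your ranking depends on the gap between the empty-vector and full-length lines, so establish that first. Dividing Q84 by Q22 or mScarlet could erase it. Cells with weak protein quality control can die from expressing either control, which shrinks their denominator and makes an inactive deletion look protective.

1. Find out whether every line had wells given transfection reagent without DNA. If not, repeat the experiment with those beside all three constructs. Add wild-type and untransduced knockout cells if available, because the GFP vector may itself sensitise the knockout. Evidence for this is limited, and these lines let you check it.

2. Obtain the 48-hour viable fraction, V, among mScarlet-positive cells. For reagent-only wells, omit the mScarlet gate and retain the others. Confirm that your conclusions survive identical gating of all wells.

3. Inspect the raw reagent-only values for unequal reagent damage. Then calculate V(construct) / V(reagent only) within each line for mScarlet, Q22 and Q84. This matters most, since it exposes any toxic control.

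4. If mScarlet scores near one everywhere, you can divide by it, which better matches the transfected populations. If it drops in any line, retain the reagent denominator for the whole panel and display both controls beside Q84.

5. Split each result using V(Q84) / V(reagent) = [V(Q84) / V(mScarlet)] × [V(mScarlet) / V(reagent)]. Deletions that tie on the first factor may differ greatly on the second.

6. Provided that the full-length ligase clearly improves survival, place each deletion between it and the empty vector on your chosen scale. The deletion closest to empty vector identifies your candidate domain, assuming that the shortened protein is properly expressed.

If that deletion also loses tolerance of the controls, plan the proteomics around general expression stress. Calling the toxicity expansion-specific requires a difference between Q84 and Q22.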